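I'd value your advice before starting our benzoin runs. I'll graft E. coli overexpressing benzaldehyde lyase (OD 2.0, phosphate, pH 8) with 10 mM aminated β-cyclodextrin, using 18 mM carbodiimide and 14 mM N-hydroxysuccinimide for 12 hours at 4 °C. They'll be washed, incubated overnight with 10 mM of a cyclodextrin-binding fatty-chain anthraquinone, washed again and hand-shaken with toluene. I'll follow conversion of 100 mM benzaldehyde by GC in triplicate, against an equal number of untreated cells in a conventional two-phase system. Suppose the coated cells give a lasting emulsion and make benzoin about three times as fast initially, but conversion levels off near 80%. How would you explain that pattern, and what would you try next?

I'd put the faster start down to the much larger interface in the emulsion, and the plateau most likely to equilibrium or gradual loss of enzyme activity. My next experiment would be to add fresh coated cells once conversion stalls.

The cyclodextrin holds the fatty-chain compound on the cell surface, so the cells are wetted by both phases and settle around the droplets. That places the lyase right beside the benzaldehyde supply and gives benzoin a short route back into the toluene. Untreated cells depend on transfer across one small boundary, so a threefold gain is reasonable.

I do wonder whether the coat slows substrate entry, but it would have to form a nearly sealed layer to hold back something as small and membrane-permeable as benzaldehyde. Sugar rings and chains attached to the surface are unlikely to do that, and any cost is already included in your threefold gain. A barrier would also just slow the approach to the endpoint without moving it, so I'd leave the coating as it is.

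As for the plateau, 80% conversion means about 40 mM benzoin and 20 mM benzaldehyde remaining. The lyase catalyses both directions, and making benzoin takes two aldehyde molecules, so the forward reaction loses ground as substrate falls and product builds. Meanwhile, hours with toluene and aldehyde can inactivate the enzyme or let its cofactors leak out.

To separate those explanations, I'd split a stalled reaction three ways, adding fresh cells to one portion, thiamine diphosphate and magnesium to another, and nothing to the third. A restart with cofactors points to leakage, so supplement the buffer. A restart only with fresh cells points to inactivation, so try feeding the aldehyde gradually or using a gentler solvent. If nothing moves, start fresh cells on benzoin and see whether they approach the same composition. That would confirm equilibrium, and removing benzoin by crystallisation would then be the way past 80%.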